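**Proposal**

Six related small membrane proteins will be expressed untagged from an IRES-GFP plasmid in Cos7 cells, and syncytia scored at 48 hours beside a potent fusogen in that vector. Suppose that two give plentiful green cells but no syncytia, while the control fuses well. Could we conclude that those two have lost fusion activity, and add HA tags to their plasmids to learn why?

**Review**

That inference uses a marker and a strong control to certify a negative. Neither shows that the test format can reveal a slight activity, which may vanish under conditions that a greater one survives.

In this assay, a downstream IRES-GFP can make a weak, untagged fusogen look inactive in green cells. The cause is unknown. Your two proteins might thus be functional, and you would be explaining a loss that never occurred. Tags can impair weak fusogens too, compounding the doubt.

Before tagging anything, reclone both ORFs untagged and alone on their transcripts. Compare them with the IRES versions at 18 and 48 hours, staining nuclei and F-actin and keeping your controls. If they reproducibly fuse only when alone, report them as fusogenic with construct-dependent detection. If both formats fail, report no detectable fusion under these conditions, and only then examine expression and surface delivery.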